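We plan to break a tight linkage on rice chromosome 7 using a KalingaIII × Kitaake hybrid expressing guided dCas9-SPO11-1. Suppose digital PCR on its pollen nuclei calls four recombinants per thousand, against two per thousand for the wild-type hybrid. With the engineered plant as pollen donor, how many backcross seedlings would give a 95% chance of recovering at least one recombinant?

Taking the counts at face value gives about 750 seedlings, which may be too few. Rice pollen typing calls false recombinants, and over short intervals they can rival real ones.

Each observed frequency is approximately the true frequency, r, plus a background, b. Pollen mixed from the two pure parents has r = 0, so typing it alongside the hybrids measures b. Therefore:

r = test − b

Fold change = (test − b)/(wild type − b)

The chance that N seedlings include no recombinant is (1 − r)^N. Setting this to 0.05 gives N ≈ 3/r.

If b were one per thousand, r would be three per thousand, the apparent doubling would be a tripling, and you would need about 1,000 seedlings.

Build the donor's fusion from genomic SPO11-1, which rescues sterile spo11-1 rice under the maize ubiquitin promoter where cDNA fails. Results differ between labs, so confirm rescue and measure b yourself, aiming for 10,000 genotyped nuclei each from the mixture and wild type. Then sow at least 3/(test − b) seeds.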